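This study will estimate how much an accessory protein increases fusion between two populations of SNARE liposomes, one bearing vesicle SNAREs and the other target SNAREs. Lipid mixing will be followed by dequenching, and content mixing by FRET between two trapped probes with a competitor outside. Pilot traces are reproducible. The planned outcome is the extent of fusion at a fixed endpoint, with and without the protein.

Lipid and content amplitudes can both change substantially according to which population carries the probes, even when traces are reproducible and protected against leakage. Every condition will therefore be measured in both labeling orientations.

**Design.** Each independent preparation will comprise four batches. The lipid dyes and first content probe will go in the vesicle liposomes for one pair and the target liposomes for the other. Partners will hold the second content probe. Corresponding batches must match in lipid concentration, protein incorporation, size and spectra with and without detergent. Pairs will run side by side.

**Primary analysis.** For each readout and condition, we will report both normalized amplitudes and compare their difference with the variability between preparations.

**Decision rule.** If the difference exceeds that variability, neither amplitude nor their average will be presented as the extent of fusion. If the orientations agree and contents mix, we will estimate extent using dye-density standards and content probe titrations.

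**Limits.** Evidence for content asymmetry covers one probe pair with neuronal SNAREs, so we will measure it directly and borrow no correction factor.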